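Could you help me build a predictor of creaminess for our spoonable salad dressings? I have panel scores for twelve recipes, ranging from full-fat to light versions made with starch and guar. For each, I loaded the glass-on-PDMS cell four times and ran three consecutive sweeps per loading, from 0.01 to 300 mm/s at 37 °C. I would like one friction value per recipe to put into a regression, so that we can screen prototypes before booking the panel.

Each sweep shears a warm dressing and leaves altered material for the next, so your three curves describe three states. Light recipes containing starch and gum can lose proportionally more friction along the way. If you drop the first curve as running-in, or average everything, you may remove much of the contrast your regression needs.

1. For each recipe, speed and sweep number, add the four loadings' friction coefficients and divide by four. Calculate their standard deviation too.
2. Plot all recipes against log speed, with a separate panel for each sweep, including the first. Keep the slow end, where light recipes may differ most.
3. Correlate creaminess with mean friction at every speed, separately for sweeps 1, 2 and 3. Later sweeps may prove useful, and none is established as the best model of the mouth.
4. Define your predictor by both speed and sweep number.
5. Fix that choice and test it on new recipes. The best of many correlations will usually look too good, and your measurements lack saliva.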